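When does a negative test mean that nothing is there? Sugar chemists detect terminal galactose by seeing whether an enzyme clips it off. In zebrafish eggs, some galactose sits on another galactose, where the customary bovine enzyme leaves it alone, and it goes uncounted.

Virologists infer that papillomavirus has entered a chromosome when a short stretch of its DNA becomes scarce. A virus that broke elsewhere keeps that stretch and passes as unintegrated. Each test recognises just one form of the thing being counted.

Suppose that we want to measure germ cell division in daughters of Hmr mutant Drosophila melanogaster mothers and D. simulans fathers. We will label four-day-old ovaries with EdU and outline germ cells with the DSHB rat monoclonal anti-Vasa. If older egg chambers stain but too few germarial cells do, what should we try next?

Again one reagent must cover several forms, and any that it cannot recognise will drop from the count. The antibody corresponds to the enzyme, and the father's Vasa to the resistant sugar. Dividing germ cells could be mistaken for somatic ones, and dissecting more flies would not help.

This monoclonal detects melanogaster Vasa but not simulans Vasa, and only the latter is detectable in these hybrids from germarium through stage 3. Occupied germaria can thus appear vacant. Switch to an antibody that you have shown to stain germaria of both species. Set the exposure on hybrid germaria, where signal may be faint, and count EdU labelling within those outlines.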